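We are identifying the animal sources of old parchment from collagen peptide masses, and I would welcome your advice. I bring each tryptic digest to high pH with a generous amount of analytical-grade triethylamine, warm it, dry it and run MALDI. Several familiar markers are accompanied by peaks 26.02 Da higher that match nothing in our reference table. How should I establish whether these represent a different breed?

Rule out the base before proposing a variant. Trialkylamines, however recently bought or distilled, can contain enough aldehyde to modify peptide N-termini. The gain is 12 Da with trimethylamine, 40 with tripropylamine and 26 with your triethylamine, through acetaldehyde.

Divide a new digest into three. Give one part no triethylamine and another your usual reagent. For the third, first let the reagent stand with n-propylamine, at 7–9 mol% of the triethylamine, for 20 minutes at room temperature. A real variant should appear in all three. If only the usual reagent produces the peaks, adopt the pretreatment.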